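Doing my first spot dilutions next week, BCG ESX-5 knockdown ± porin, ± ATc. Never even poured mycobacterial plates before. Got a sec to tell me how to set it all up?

Sure! Autoclave 7H10 with 0.5% glycerol, cool to 50 to 55°C, then add 10% OADC and antibiotics all your strains resist. Add ATc to half (your validated dose, or try 200 ng/mL) and solvent to the rest. Pour about 30 mL per plate and store dark.

Grow the porin and empty-vector knockdowns, ideally with wild-type equivalents, to OD600 0.4 to 0.8 under permissive conditions. Let clumps settle, adjust to 0.1 and make five tenfold dilutions in PBS with 0.05% Tween 80, changing tips each time.

Dry plates in the cabinet for 30 minutes so spots don't run. Spot 5 µL, with every strain on each plate, in duplicate. Once absorbed, invert, bag and wrap in foil, because ATc is light-sensitive. Incubate at 37°C and photograph at two, three and four weeks.

If the porin slows the unrepressed knockdown, try homemade agar omitting both copper and zinc (keep iron). Either can inhibit such M. tuberculosis strains in broth. For BCG plates, check by adding each back separately.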